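A fish veterinarian would naturally assume that a low side-effect score means a gentle vaccine. But the standard scale mainly grades adhesions between abdominal organs. Trout can develop pigment patches or a belly full of fluid without adhesions, and still score well.

A microbiologist likewise trusts an empty plate. Bacteria engineered to need a cell-wall ingredient sometimes escape that dependence, yet form no colony on ordinary agar, probably because their weak walls burst. Both tests recognise an event only when a second thing accompanies it.

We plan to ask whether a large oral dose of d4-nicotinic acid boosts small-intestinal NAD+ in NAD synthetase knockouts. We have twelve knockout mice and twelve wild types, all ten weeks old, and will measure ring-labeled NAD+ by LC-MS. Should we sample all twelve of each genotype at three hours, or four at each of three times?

Either allocation detects synthesis only when the ring comes along, and replication cannot recover events that a test excludes. NAD+ made without the ring is our swollen trout without adhesions, or our escapee without a colony. We would conclude, with tight error bars, that knockouts hardly respond.

In fact their pool grows without label, probably because BST1 exchanges the base of nicotinic acid riboside for the mouse's own nicotinamide, opening a route around the synthetase. A kinder medium can rescue bacteria, but here, as with the trout, we must score something else.

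So keep the three-hour time and divide each genotype into six dosed and six vehicle mice. Quantify M+0 through M+4 NAD+ per tissue mass, correcting for natural abundance. Within each genotype, calculate dosed minus vehicle, with confidence intervals. The total tells you whether the pool expanded, and its labeled and unlabeled parts point to the route.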